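Useful output often peaks at moderate treatment and falls when the treatment is pressed further.

Adult lung organoids, for example, are steered towards a gas-exchanging cell type by adding an inhibitor and withdrawing growth signals. Markers are strong, but, for unknown reasons, the organoids can become unhealthy and hard to separate into living cells.

Similarly, donor bacteria can deliver editing DNA by mating, yet a large excess may give fewer edited recipients, because repeated mating kills them. In both cases, extra effort spoils the thing being made.

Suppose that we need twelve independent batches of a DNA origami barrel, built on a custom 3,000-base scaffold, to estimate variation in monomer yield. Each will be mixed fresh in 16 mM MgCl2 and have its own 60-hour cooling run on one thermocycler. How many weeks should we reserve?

The calendar assumes that the fullest treatment is best, although excess can damage finished product. Here warm hours correspond to surplus donors, and monomers to live cells. Even complex multilayer origami can fold in one to four hours, after which warmth mainly adds multimers, probably through association. With this scaffold that remains a suspicion, but we could spend six weeks measuring variation in aggregation.

Settle the program before booking. Denature at 67 °C, then record light scattering for 30 minutes at each falling degree. Keep only the steps with large rises, hold each until its plateau, and cool quickly to 4 °C. If a gel and images confirm good monomers from a four-hour program, reserve six working days at two batches daily.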